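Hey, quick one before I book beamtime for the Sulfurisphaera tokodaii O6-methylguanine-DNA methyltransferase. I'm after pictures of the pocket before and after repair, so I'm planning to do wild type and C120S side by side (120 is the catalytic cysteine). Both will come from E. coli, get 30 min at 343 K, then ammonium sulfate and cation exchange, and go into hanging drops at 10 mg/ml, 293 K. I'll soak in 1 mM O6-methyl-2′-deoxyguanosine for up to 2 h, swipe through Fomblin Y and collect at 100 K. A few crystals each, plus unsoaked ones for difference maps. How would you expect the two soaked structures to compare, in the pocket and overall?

Electron density reports ordered atoms averaged over the crystal, so an empty pocket could mean either that repair occurred and the product left, or that substrate never entered. The distinguishing evidence is on residue 120. This enzyme transfers the methyl irreversibly to its own cysteine, so repair leaves extra density about 1.8 Å from the sulfur. A failed soak would leave that sulfur looking as it does in unsoaked crystals.

One concern is that a thermophilic enzyme at 293 K might react too slowly with a free nucleoside, which is a much poorer substrate than duplex DNA. However, each molecule needs to react only once, the nucleoside should penetrate a small crystal within minutes, and millimolar substrate is available for up to two hours. The reaction half-time would have to reach several hours to hide the methyl. Partial occupancy is possible, especially in short soaks, but visible transfer is more likely than none.

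Cysteine oxidation could also mislead, because an oxygen on sulfur resembles a methyl at modest resolution. Oxidation during heating or crystal growth would also appear in unsoaked crystals of the same batch and age, so the planned difference maps largely address it. Ligand in C120S would further show that the pocket is accessible, provided the packing is the same.

The likeliest result is therefore the intended pair. C120S should hold intact O6-methyl-2′-deoxyguanosine, with its methyl pointing toward the unmodified serine and its sugar possibly less well ordered than the base. Wild type should show S-methylcysteine at 120 with little or no nucleoside density, because the deoxyguanosine product binds weakly and can diffuse away. The overall folds should be nearly identical, with small side-chain or loop shifts near the pocket, since the lattice will tend to restrain any larger loosening that follows methylation in solution. Booking is reasonable, with the full two-hour soak included for wild type.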